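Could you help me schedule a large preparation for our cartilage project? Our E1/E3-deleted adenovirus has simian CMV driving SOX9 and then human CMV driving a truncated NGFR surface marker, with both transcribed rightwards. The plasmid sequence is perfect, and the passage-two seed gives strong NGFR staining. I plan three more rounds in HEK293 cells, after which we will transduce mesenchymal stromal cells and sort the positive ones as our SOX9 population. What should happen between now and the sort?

Schedule a promoter change before the expansion. SOX9 sits between two CMV promoters that can recombine during virus growth, even with only about 61% of their nucleotides in common. Three rounds can leave hardly any of the intervening gene, and any growth advantage would help the shortened genomes take over. They would still express NGFR, so you could sort a clean population that largely lacks added SOX9. Neither the plasmid sequence nor the yield would warn you.

First, remake the vector with human EF1α driving SOX9 and human CMV driving NGFR, ending the cassettes with different polyadenylation signals. Unrelated origin matters more here than maximum strength. Two separate CMV vectors are an option in some projects, but your sort depends on marker and gene arriving together.

Second, prepare maps of the complete genomes and of the likely deletion from the old design, which keeps one hybrid promoter and NGFR. Find digests that tell them apart, including one that frees SOX9 as a separate band.

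Third, expand the new virus, purify the batch intended for the stromal cells and extract its DNA. Digest it in parallel with its parent plasmid. Unexpected bands, or a SOX9 band that has dimmed against the backbone bands, point to rearrangement. You can examine the old seed too, but a good result at passage two would not vouch for passage five.

Fourth, assay SOX9 and a backbone target by digital PCR. Divide SOX9 copies per backbone copy in the virus by the same quantity in the plasmid. Use this retained fraction when setting the dose, remembering that the fully intact share may be lower.

Finally, proceed to sorting if SOX9 is well retained, and rebuild if much has gone. Experience with both promoter pairings is limited, and your genes may behave differently, so keep these checks even with the safer design.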